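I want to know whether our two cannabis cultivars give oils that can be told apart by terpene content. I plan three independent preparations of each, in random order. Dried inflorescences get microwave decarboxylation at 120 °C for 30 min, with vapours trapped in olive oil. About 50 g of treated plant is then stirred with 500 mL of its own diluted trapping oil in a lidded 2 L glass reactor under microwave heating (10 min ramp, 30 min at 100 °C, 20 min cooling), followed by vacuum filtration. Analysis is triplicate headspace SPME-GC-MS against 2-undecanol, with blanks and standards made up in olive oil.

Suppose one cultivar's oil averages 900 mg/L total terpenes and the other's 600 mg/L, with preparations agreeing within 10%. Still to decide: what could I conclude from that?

Some terpene could be lost during the 100 °C extraction, so it is worth asking whether that could create your gap. These compounds boil at roughly 155 °C and above, and dilution in olive oil greatly lowers their vapour pressure. Your lidded reactor has about 1.5 L of headspace, which at equilibrium would hold roughly a percent or less of the monoterpenes, and it cools before filtration. Half an hour at that temperature should also cause only modest degradation. To turn equal oils into 900 and 600 mg/L, one would have to lose an extra third consistently under identical treatment, which is unlikely. Any such loss would also be a real property of the finished oil, which is what you are comparing.

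The SPME fibre could favour one terpene mixture over another, since 2-undecanol does not partition like every analyte. Standards in olive oil largely account for this, provided the major terpenes have their own calibration curves and the samples fall within the linear range. Residual bias is unlikely to produce a 1.5-fold difference.

The remaining limit is the starting material. If each cultivar comes from one lot, your preparations capture processing variation, but not differences in harvest, drying or storage. Those can shift terpene content by this much, so they limit how far you can generalise.

You could conclude that these two materials give clearly distinguishable oils under your procedure, with one containing about 50% more total terpenes. Even allowing 10% either way, the ranges of 810 to 990 and 540 to 660 mg/L are well separated. Report this as a difference between the finished oils from the lots tested. Further harvests would show whether it is a stable cultivar trait, and your individual peaks will show whether composition differs too.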